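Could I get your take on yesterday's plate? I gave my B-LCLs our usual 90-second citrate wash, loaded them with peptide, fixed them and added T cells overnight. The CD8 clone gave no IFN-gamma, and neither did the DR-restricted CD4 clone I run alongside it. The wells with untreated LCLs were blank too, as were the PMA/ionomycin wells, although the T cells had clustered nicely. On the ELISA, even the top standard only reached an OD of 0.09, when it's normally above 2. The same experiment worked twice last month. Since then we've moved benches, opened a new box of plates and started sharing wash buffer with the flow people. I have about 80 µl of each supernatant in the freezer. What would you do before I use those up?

The ELISA failed, since the standards don't depend on your cells. Keep the supernatants frozen and troubleshoot with standards alone.

- My first suspect is azide in the shared wash buffer, because it's common in flow buffers and inhibits HRP. Make fresh PBS with 0.05% Tween-20.
- The new plates may not be high-binding, so check the label.
- A reagent may have been omitted or gone off. Mix a little diluted conjugate with TMB, which should turn blue quickly.

Then run top standard and blanks on new and known good plates, each with shared and fresh buffer. If all fail, replace the standard, then the antibodies.

Once the curve is back, thaw the supernatants once and dilute 35 µl threefold for duplicate 50 µl wells, leaving enough for a repeat.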